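Can a mouse with more surviving nerve fibres walk worse? After spinal injury, mice lacking alpha-synuclein can, probably because their spared circuits receive too little dopamine drive. Walking scores then hide the protection that tissue sections reveal, however many mice are scored.

Whenever a mutation affects the route from a state to its readout, repetition reproduces the error.

**Exercise**

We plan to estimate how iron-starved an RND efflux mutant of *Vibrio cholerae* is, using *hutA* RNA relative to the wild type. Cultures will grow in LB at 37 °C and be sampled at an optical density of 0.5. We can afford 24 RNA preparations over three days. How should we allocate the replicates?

**Solution**

This estimate also passes through an intermediate that the mutation could shift separately, leaving a bias that averaging cannot remove. Iron status stands where fibre survival stood, and *hutA* expression replaces walking. The bias here is upward, because efflux loss activates the stress regulator CpxR, which induces *hutA* while other Fur targets stay flat. Twelve cultures per strain would give a precise estimate of an unsupported starvation.

Instead, grow six cultures each of wild type, mutant, and a *cpxR* deletion of each, two per strain per day. Measure *irgA*, *tonB1*, *vibF* and *hutA* in every preparation. Spend none on iron rescue or a siderophore synthesis deletion as the deciding control, since both silence Cpx. Infer shortage only if several targets stay raised without CpxR.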